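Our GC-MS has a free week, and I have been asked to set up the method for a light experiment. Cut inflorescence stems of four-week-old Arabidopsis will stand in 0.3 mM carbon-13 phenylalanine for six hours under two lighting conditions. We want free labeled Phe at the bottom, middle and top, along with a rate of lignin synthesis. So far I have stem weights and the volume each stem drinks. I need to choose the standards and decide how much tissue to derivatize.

I should center the middle and top standards near one-twentieth of the basal labeled concentration, and measure lignin flux in the basal 2 cm. If the base holds around 70 nmol/g fresh weight, that means centering near 4 and spanning roughly 0.2–100. Unlabeled Phe needs coverage into the tens of nmol/g at every height.

The reason is that free label above the first 2 cm tends to be 20–30 times lower, even with brisk uptake and uniform endogenous pools. The lignifying base meets the feed first and apparently captures and consumes Phe. Using GC-MS changes none of that.

My drinking volumes give only a ceiling, as uptake rate × time × concentration. Subtracting a guessed consumption and assigning the rest to free Phe could put me a hundredfold too high, partly because feeding itself seems to speed lignification.

My working order will be this:

1. I will cut under water, keep the cauline leaves, feed in Murashige and Skoog medium, and rinse the harvested pieces.
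2. I will pilot consecutive 2 cm segments under both lights, measure labeled and unlabeled pools, and adjust the standards to those extracts. Leaves, flowers and siliques get their own vials.
3. For flux, I will pool about ten basal segments per replicate at each of several times, since whole stems would dilute the signal and mix labeling states.
4. I will take the slope of labeled lignin monomers against time and multiply by our own ratio of total lignin to released monomers.
5. I will follow both pool size and enrichment, labeled/(labeled + unlabeled), because enrichment can level off while pools grow.
6. I will compare doses before calling any rate native.

Basal capture is an inference from limited evidence, and much of the label is untraced, so my pilot has the final word on the range.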